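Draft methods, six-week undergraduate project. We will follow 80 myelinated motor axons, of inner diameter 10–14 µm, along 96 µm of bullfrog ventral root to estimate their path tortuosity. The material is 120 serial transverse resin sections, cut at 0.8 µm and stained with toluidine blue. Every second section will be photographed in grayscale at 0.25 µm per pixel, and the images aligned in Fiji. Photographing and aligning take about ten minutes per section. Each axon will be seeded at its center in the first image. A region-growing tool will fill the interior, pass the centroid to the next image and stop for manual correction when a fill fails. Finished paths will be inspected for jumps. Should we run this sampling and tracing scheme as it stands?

Skipping alternate sections is the first thing I would question, since the tracker needs each centroid to land inside the same axon in the next image. Your step is 1.6 µm and your smallest inner radius is 5 µm, so an axon would have to run at about 72 degrees to the root's axis for the seed to miss. Fibers in a ventral root run far closer to parallel than that. Axons this thick are also unlikely to bend appreciably between images, so photographing everything would take you from ten hours to twenty for little gain.

Could the fills leak? Your axons will be 40 to 56 pixels across, with pale interiors inside dark myelin, which suits grayscale region growing well. Nodes of Ranvier interrupt that boundary, but assuming typical internodes of 1 to 2 mm, only about four to eight of your 80 axons should have one in this stretch. Manual correction can handle those and the occasional folded section, and a switch to a neighbor would make a jump of roughly a fiber diameter, which your inspection should catch.

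That leaves the measurement itself. Centroids averaged over more than a thousand pixels should be stable, although alignment jitter can add a little apparent length. Closer sampling would make that worse, because the same sideways error would be spread over a shorter step. You also keep the coordinates, so nothing in this scheme restricts how you later calculate path length. The 96 µm span cannot capture much longer undulations, but that defines the scale of your estimate and is no fault in the tracing.

Yes, I would run it as it stands. I am confident that the sampling is adequate, and 60 images should leave you ample time for tracing and analysis within six weeks.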